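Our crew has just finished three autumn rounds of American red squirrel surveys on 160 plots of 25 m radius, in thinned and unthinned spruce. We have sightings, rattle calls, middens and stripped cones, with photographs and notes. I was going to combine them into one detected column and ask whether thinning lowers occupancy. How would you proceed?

Keep the columns apart and allow each to be wrong. Middens outlast their owners, and a rattle from beyond 25 m can sound inside. A combined column credits these to empty plots, which could hide a thinning effect. Separate columns help little unless you also model those errors.

Start with the notes and grade each observation by fixed rules. Confident sightings inside are unambiguous, as are middens with cones demonstrably cached since the previous round. Middens that merely look active, fresh-looking stripped cones and rattles are ambiguous. Old sign and calls not clearly inside become zeros.

Next, let occupancy z depend on thinning and model each binary record as Bernoulli(z·p_s + (1−z)·f_s). Every sign s has its own true rate p_s and false rate f_s. Unambiguous records have f = 0, and the plots they confirm let you separate the rates.

Use MCMC and check predictive fit by sign, remembering that signs are assumed independent given occupancy. My midden rule is a judgment, so rerun with only sightings confirming. If few plots are confirmed, simplify and try other priors.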